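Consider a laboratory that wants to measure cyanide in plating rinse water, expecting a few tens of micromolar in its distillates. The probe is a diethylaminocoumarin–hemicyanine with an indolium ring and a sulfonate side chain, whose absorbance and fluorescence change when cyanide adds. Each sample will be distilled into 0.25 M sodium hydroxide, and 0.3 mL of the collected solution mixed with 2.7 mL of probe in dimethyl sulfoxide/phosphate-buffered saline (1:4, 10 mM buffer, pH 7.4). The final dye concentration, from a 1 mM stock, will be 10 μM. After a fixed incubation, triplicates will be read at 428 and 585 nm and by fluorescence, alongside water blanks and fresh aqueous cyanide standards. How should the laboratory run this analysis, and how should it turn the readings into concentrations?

The distillate brings sodium hydroxide into the assay along with cyanide. Each 0.3 mL contains 75 µmol of hydroxide, whereas the probe solution holds only about 22–27 µmol of phosphate, mostly already in its basic form. The buffer will be overwhelmed, leaving the mixture at roughly pH 12.

Hydroxide attacks the same electrophilic indolium carbon as cyanide, breaking the conjugation and bleaching the 585 nm band. At this pH it exceeds the few micromolar cyanide by several thousandfold. Even cyanide-free distillate is therefore likely to respond strongly, and comparison with water blanks and unmatched standards would give falsely high results. Alkaline standards alone would not rescue a probe that is already largely consumed.

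Neutralization brings a smaller risk, because cyanide near pH 7.4 is mostly volatile HCN. Capped vessels, little headspace and identically treated standards should control that loss.

The laboratory should keep distillates alkaline until analysis, then neutralize them before adding dye. Replacing the buffer with roughly 45 mM sodium dihydrogen phosphate supplies about 100 µmol per assay and should bring the mixture near pH 7.4. Confirm this on a hydroxide blank, work in a fume hood, add the dye last and cap immediately. Prepare blanks and standards, spanning about 0–80 µM, in 0.25 M hydroxide and treat them identically. Calibrate A428/A585 or fluorescence against those original concentrations, which already accounts for the tenfold assay dilution. Multiply the interpolated result by collected volume divided by original sample volume, and verify recovery with a distilled spike.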